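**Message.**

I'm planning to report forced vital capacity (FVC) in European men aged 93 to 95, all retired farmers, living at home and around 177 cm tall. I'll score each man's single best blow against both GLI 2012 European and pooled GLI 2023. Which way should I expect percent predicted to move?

**Reply.** Weak effort is the usual worry at this age, but it can't decide the direction when both scores use the same blow.

What matters is that a pooled curve draws on a changing population as it goes. Whatever becomes better represented pulls the estimate toward itself. Think of a hole in a young pig's skull, which exposes different brain tissue as the bone grows, making intact labels appear lost.

In GLI 2023, weights don't vary with age, and large-volume Europeans dominate the oldest data. The curve probably absorbs this, so expecting the familiar gain would mislead you.

Expect a drop. Because the model was refitted, it can exceed every 2012 group, and at average height its FVC does so after about 91 in men and 78 in women. Calculate old prediction divided by new prediction for each man, and use that ratio as the expected multiplier for his percentage.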